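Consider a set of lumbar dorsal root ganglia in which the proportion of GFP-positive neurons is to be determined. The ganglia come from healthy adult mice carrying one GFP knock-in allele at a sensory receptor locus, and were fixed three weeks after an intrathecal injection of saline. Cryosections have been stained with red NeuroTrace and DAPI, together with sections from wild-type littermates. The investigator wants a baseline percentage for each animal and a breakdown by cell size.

Selecting neurons by a counterstain is sound as long as labeled and unlabeled cells take up that stain equally well. The assumption can fail after a high intrathecal dose of a viral reporter, when some intensely expressing neurons lose their Nissl staining and others are replaced by satellite cell nodules. Such tissue calls for an extra search of the reporter channel and for lesion scoring. These mice, however, received only saline, and their GFP comes from a single allele at an endogenous locus. With no vector and no vector-driven overexpression, ordinary NeuroTrace selection is appropriate.

1. Code the slides, and sample sections at regular intervals through each ganglion, far enough apart that no neuron is counted twice.
2. Image all sections with the same settings, keeping the signal below saturation.
3. Hide the GFP channel, so that bright cells do not attract the observer's attention. Outline every NeuroTrace-stained neuron with a visible nucleus, leaving out the small glial cells around it.
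4. Measure mean GFP intensity in the wild-type neurons, and use their distribution to fix a single threshold above autofluorescence.
5. Apply that threshold to every outline from the knock-in animals.
6. Pool the sections from each mouse and calculate 100 × P/N, where N is the number of outlined neurons and P is the number above threshold.
7. Convert each outline's area to an equivalent diameter, and repeat the calculation for small and large neurons, dividing them at about 22 µm.
8. Summarize the results with the mouse as the unit of replication.

The resulting percentage can be reported as it stands. Like any simple count on sections, it describes the sampled neuronal profiles, and an estimate of the total number of neurons in a ganglion would require stereology.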